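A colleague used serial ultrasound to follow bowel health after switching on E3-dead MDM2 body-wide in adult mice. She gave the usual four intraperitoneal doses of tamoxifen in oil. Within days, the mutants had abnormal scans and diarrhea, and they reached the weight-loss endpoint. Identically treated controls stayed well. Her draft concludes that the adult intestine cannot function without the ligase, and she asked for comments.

That conclusion is premature. Abdominal tamoxifen in oil can damage a gut in which p53 is building up while sparing normal mice, so your controls cannot exclude an injection artifact. Repeat with a small, approved group given identical doses subcutaneously, and weigh them daily. Collect intestine on days 5 and 10 for histology and p53 staining, and check that recombination matches the intraperitoneal group. If equally switched mutants stay well, the genotype is survivable and the collapse depended on delivery. Evidence on route remains sparse, which makes this direct check worthwhile.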